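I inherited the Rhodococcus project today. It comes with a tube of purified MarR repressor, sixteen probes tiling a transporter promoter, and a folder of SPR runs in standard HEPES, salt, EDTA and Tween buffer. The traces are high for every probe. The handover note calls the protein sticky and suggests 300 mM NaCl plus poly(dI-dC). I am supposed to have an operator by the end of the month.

Before accepting that it is sticky, I need to know what was flowing over the chip. That recipe has no reducing agent, so my first job is to search the sequence for cysteine. One would be enough to tie dimers together, and a mass detector could then show large signals everywhere. Salt and poly(dI-dC) would leave those covalent links intact, and might weaken the binding I want.

If I find a cysteine, I'll pre-reduce some protein and rerun all sixteen probes with freshly added 1 mM DTT in the sample and running buffers. Everything else stays fixed so that I can interpret the difference. If just a few tiles survive, I'll truncate those and use DTT from the start in future.

I'll also put reduced, untreated and peroxide-treated aliquots on a nonreducing gel and look for larger bands that reduction removes. The multimer explanation is an inference from a single protein, so mine needs its own check. Only if reduction makes no difference will I pursue electrostatics, aggregation or surface binding.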